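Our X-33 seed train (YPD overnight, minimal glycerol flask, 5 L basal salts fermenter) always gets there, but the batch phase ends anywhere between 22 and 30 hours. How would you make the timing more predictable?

I'd standardize the inoculum first, since its size and condition are the likeliest causes. Half as many cells costs roughly three hours, and a stationary seed adds lag.

1. Start the YPD from single-use frozen vials, with a fixed volume and incubation time.
2. Inoculate a baffled glycerol flask at a set OD and transfer while it is still exponential, around OD 4 to 6.
3. Calculate the transfer volume to give the same starting OD, such as 0.5.
4. Begin at 30 °C, pH 5.0 and 40 g/L glycerol, add PTM1 after sterilization, and hold oxygen above 20% to 30%.

Overlay your old oxygen or base addition traces too. Similar curves shifted in time implicate the seed, while different slopes suggest checking pH calibration, aeration and trace salts.

X-33 has a partial defect in histidine synthesis, so uneven YPD carryover might contribute. If timing still varies, try histidine at 40 mg/L in the flask and 300 mg/L in the fermenter.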